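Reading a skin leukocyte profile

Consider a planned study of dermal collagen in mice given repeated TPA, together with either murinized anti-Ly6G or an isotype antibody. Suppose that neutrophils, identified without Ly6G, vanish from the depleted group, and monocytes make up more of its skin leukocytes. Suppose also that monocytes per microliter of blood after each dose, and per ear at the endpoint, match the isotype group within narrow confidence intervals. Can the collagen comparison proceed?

A cell type's percentage rises whenever other cells leave the total, even if its own number stays fixed. Absolute counts therefore decide whether a population has grown.

Murinized anti-Ly6G does raise blood monocyte counts in TPA-inflamed mice, and an experiment showing such a gain needs repeating with rat 1A8. In the case supposed here, however, precise counts match the inflamed controls in both blood and skin. The larger share is simply the arithmetic of losing neutrophils. Keep the regimen and compare collagen between the groups as planned.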